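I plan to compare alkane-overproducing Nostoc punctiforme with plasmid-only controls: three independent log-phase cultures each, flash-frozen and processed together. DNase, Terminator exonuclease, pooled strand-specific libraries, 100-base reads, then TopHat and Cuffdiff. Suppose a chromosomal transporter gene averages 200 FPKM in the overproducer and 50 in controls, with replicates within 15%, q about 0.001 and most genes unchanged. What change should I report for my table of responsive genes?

The ratio is 200/50 = 4, giving a log2 fold change of 2. The question is whether anything other than the strain difference could produce it.

Variation in RNA preparation or library construction is one candidate. Terminator exonuclease removes RNA with a 5′ monophosphate, including processed messages, so uneven digestion or degradation could alter individual transcripts. To explain this result, however, the effect would have to be about fourfold and follow strain across all six independent cultures. The samples were frozen and processed together, the libraries were pooled, and replicates agree within 15%. Biases from gene length, sequence and mapping apply to the same gene in both strains and largely cancel. At 50–200 FPKM, counting noise should also be small at ordinary sequencing depth.

Normalisation is the other candidate, because abundant plasmid transcripts or unequal residual rRNA can distort FPKM values. That would shift most genes together, whereas most are unchanged here. The transporter is also chromosomal, so its signal is not a direct product of plasmid copy number.

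The gene belongs in the table as upregulated fourfold in the alkane overproducer relative to the plasmid-only control (log2 fold change +2.0, 200 versus 50 FPKM, q ≈ 0.001, three cultures per strain). This describes relative transcript abundance, and whether the transporter moves alkanes is a separate question.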